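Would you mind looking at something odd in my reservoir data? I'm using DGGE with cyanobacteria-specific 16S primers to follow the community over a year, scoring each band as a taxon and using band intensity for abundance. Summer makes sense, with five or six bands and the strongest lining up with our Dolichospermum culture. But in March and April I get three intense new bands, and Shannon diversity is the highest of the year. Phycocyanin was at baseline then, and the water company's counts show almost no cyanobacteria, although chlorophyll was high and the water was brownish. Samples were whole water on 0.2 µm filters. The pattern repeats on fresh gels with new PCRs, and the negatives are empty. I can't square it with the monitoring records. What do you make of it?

Your spring bands are most likely chloroplast 16S from eukaryotic algae. Plastids descend from cyanobacteria, so these primers commonly amplify them, and whole-water filters collect them all. Brownish spring water with high chlorophyll and baseline phycocyanin fits a diatom or chrysophyte bloom well.

Less likely, they could be phycoerythrin-rich picocyanobacteria, which routine counts miss and which give little phycocyanin signal. They could also be present alongside an algal bloom.

To settle it, cut out the three bands, elute overnight in about 30 µL of water, reamplify, check that each runs as a single band, and Sanger sequence. Classify against SILVA or PhytoRef, because plastids in GenBank are often labelled "uncultured cyanobacterium". Clone any that give mixed reads. Meanwhile, ask the water company for their spring algal counts.

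If they are plastids, drop them and recalculate Shannon diversity, and if they are picocyanobacteria, keep them. Sequence the main summer bands too, since some may be plastids, and one organism can give several bands. Treat intensity as only a rough guide to abundance, especially in spring, when plastids may have swamped scarce cyanobacteria in the PCR.

For future samples, a 3 µm prefilter removes many algae but also your Dolichospermum, so I'd keep using whole water and exclude plastids by sequence.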